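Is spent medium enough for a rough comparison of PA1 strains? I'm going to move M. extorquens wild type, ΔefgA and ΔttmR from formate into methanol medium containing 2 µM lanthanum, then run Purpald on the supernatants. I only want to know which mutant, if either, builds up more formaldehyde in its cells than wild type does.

Yes, it is enough for that. Supernatant gives the wrong impression when this switch is made without lanthanides, where ΔttmR releases several times as much as wild type despite a normal internal pool. Your medium contains 2 µM lanthanum, and there the external readings qualitatively follow these mutants' internal pools. Expect no clear excess from ΔttmR.

Give all three strains the same preculture history, starting density and sampling times, and read them against identically treated standards. Then use the supernatant curves to report each mutant as higher than or similar to wild type.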